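Enzyme tagging is meant to identify the receptors that a protein binds. Yet an enzyme on the N-terminus of the protein Tau can prevent binding, probably by covering a contact site, so cells seem to lack receptors.

Conversely, green fluorescent protein can make an overproduced mutant kinase collect at cilium tips, possibly by sticking to itself. Another tag gives no accumulation. In both cases, the label changes the behaviour being reported.

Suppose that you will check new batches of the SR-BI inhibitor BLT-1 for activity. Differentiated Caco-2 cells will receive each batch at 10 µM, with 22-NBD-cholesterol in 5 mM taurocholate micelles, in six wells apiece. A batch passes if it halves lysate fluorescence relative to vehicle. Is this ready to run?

One derivative represents the native molecule, although attachments can remove interactions or add them.

| Molecule | Label | False reading |
|---|---|---|
| Tau | Enzyme | No receptor |
| Kinase | Green protein | Faulty transport |
| Cholesterol | NBD | Inactive inhibitor |

NBD-cholesterol probably slips in passively here. Expect roughly the vehicle signal even with good batches, which you would reject.

The plan needs a validated probe, because NBD can obscure SR-BI activity however many wells you use. Choose 5 µM 21-methylpyrenyl-cholesterol, whose uptake active BLT-1 lowers by over 60%. Experience differs among labs, so try both probes with a trusted batch. Retain NBD as a passive comparator only after ezetimibe and knockdown checks, and set the pass mark using the tracer that responds.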